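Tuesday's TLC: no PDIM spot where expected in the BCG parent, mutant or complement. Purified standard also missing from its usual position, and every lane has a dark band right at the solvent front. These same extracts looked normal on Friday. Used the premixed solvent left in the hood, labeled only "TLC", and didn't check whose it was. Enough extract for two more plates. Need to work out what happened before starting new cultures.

The solvent was almost certainly too polar and carried the PDIM to the front. The standard moved too and the extracts were fine on Friday, so I don't need new cultures.

I'll make fresh petroleum ether and diethyl ether at 90:10 (or Friday's system, if different), label it, and equilibrate a clean, dry, paper-lined tank for 20 minutes. To save extract, I'll run the standard alone first, staining with 5% phosphomolybdic acid in ethanol and heating.

If it runs normally, I'll use one plate for all three extracts plus standard and keep the last in reserve. If it still runs high, I'll try 98:2 and a fresh plate dried at 110 °C for 30 minutes before spending any sample.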